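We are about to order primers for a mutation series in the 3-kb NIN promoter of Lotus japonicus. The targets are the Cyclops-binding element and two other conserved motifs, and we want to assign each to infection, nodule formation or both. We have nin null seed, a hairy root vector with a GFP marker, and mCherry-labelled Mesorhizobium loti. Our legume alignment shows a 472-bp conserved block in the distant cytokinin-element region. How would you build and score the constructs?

The usual first move is to clone about 1 kb around that block, see some nodules and start mutating. However, such a fragment is barely sufficient. Expect infection threads on most root systems but infected nodules only about half as often as with a 5-kb fragment. On that weak baseline, mutating the Cyclops-binding element removes both threads and nodules. With 5 kb, threads are lost but nodules still form, so your primer positions can decide your conclusion.

1. Amplify about 5 kb, keeping roughly 2.4 kb upstream and 2.2 kb downstream of the 472-bp core. Place it ahead of the 3-kb promoter driving NIN. This is the most important step.

2. Test the intact construct in nin null hairy roots, alongside null and wild-type plants carrying empty vector. Inoculate them together and score only GFP-positive roots.

3. For each process, divide the root systems showing it by all transgenic root systems examined. Confirm that both threads and infected nodules approach wild type, since good thread rescue can hide poor nodulation.

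4. Build all three mutations on that validated fragment, and include the intact version in every batch.

5. Count all nodules, then those containing mCherry bacteria, and confirm by sectioning. The difference is the number of uninfected nodules, which reveals organogenesis that a count of infected nodules would miss.

6. If a mutation eliminates several processes, retest it with a longer enhancer fragment before assigning it to all of them.

7. Check infection effects in an infection-defective background that still forms nodules, if you can obtain one.

8. Edit the endogenous site before claiming absolute necessity. Native deletion of the Cyclops-binding element only reduces root hair threads.

The support for 5 kb is limited to this locus in hairy roots, and the mechanism is unknown. If you need a smaller insert, compare it directly with the 5-kb version first.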